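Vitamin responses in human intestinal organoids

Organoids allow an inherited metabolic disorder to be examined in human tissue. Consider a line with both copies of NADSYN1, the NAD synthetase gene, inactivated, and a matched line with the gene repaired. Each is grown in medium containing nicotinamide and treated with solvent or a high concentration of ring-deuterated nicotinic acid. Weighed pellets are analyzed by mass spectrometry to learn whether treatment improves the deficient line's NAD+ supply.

An analysis confined to deuterated NAD+ could declare the treatment useless even if it worked. A tracer reports only the fate of its labeled atoms. Once nicotinic acid has acquired a ribose, BST1 can substitute unlabeled nicotinamide for its ring. The nicotinamide riboside produced enters NAD+ independently of the synthetase, and the vitamin has served merely as a ribose carrier.

The appropriate endpoint is therefore pool size. Determine absolute amounts of M+0 through M+4 per pellet mass, corrected for natural isotopes, and compute for each line:

Δtotal = mean total NAD+ (treated) − mean total NAD+ (solvent)

Repeat for the labeled and unlabeled portions. A confidence interval for Δtotal lying above zero demonstrates expansion.

Labeling then suggests the route. A predominantly M+3 gain indicates ring retention. A predominantly M+0 gain favors exchange, provided labeled nicotinic acid riboside and unlabeled nicotinamide riboside also accumulate. Otherwise, reduced NAD+ breakdown remains an alternative.

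This bypass rests on limited work in mice and may not operate in organoids. Measuring BST1 expression and deleting it in the deficient line would test that.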